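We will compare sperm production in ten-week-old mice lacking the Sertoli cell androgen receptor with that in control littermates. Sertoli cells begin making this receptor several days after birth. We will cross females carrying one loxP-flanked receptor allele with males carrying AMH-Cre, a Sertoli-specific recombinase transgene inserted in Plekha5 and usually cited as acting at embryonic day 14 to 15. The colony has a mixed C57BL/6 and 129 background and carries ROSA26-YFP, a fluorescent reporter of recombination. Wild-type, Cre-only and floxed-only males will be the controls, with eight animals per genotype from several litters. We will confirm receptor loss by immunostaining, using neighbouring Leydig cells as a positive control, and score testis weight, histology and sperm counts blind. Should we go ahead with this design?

The receptor gene is on the X chromosome, so each son gets either the floxed or the normal allele from his mother, and independently may get Cre from his father. With a hemizygous sire, all four genotypes therefore appear as littermates, each in about a quarter of the males. A knockout needs only one allele excised, and because Cre and the floxed allele come from different parents, recombination in a parental germline cannot hand us a whole-body deletion.

Timing could conceal an effect if the receptor did some of its work before being removed. However, Sertoli cells only begin making it several days after birth, which is more than a week after Cre is said to act. Even if that date were off by a few days in either direction, deletion would still come first, and it is inherited through every later division. Cells that escaped excision would show up in the receptor staining, which tests the protein directly rather than relying on YFP. Stained Leydig cells alongside would exclude both a failed antibody and widespread deletion in the interstitium.

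We might also see small testes for reasons unrelated to the receptor. The insertion could disturb Plekha5, or Cre itself could stress Sertoli cells, but Cre-only males carry the same insertion and enzyme and would share that defect. Likewise, any weakening of the gene by its loxP sites, or any influence of linked 129 DNA, would appear in the floxed-only males.

The mixed background will add scatter to testis weights and sperm counts, but unlinked variants segregate without regard to genotype, and using several litters spreads them across the groups. Eight animals per group can detect a difference of about one and a half standard deviations. Losing this receptor arrests spermatogenesis in meiosis, a much larger change, and ten weeks leaves controls ample time to produce sperm.

We can be confident that this comparison will be interpretable, and we should go ahead as planned.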